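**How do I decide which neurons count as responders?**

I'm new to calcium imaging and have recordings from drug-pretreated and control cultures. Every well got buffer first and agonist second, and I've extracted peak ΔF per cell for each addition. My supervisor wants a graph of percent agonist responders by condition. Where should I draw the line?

Most people use the buffer mean + 3 SD, which fails if pretreatment makes cells react to pipetting. Those real signals raise the line and hide agonist responders.

Keep that calculation for each well, but never let the result exceed a fixed value, C. Choose C beforehand, above the buffer noise pooled from untreated wells and below obvious responses. You need a clear gap between them. Count agonist responders against the capped line, then graph buffer responses above C separately to show mechanical sensitivity. This isn't widely validated, so check nearby C values too.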